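A modeller would naturally assume that one sampling rule treats recorded and simulated neurons fairly. Yet for grid cells, which track position, choosing highly active moments brings out the recordings' doughnut-shaped activity pattern, whereas choosing at random favours simulations without oscillations.

Plant biologists ranking wall-digesting pectate lyases face a similar trap. These enzymes prefer very different acidities, so a single buffer can leave a powerful one barely able to soften a leaf. Each time, the common setting helps pick the winner.

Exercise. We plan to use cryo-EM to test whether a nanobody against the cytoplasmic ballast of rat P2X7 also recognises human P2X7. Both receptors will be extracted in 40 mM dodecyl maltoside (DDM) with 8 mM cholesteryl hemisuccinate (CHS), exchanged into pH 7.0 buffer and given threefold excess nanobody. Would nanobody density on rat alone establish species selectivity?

Solution. Unlike targets share one preparation, which may display one better than the other. Extraction stands in for the sampling rule or buffer, and the human receptor is the disadvantaged entrant. A nanobody bound to an unresolved domain can blur away with it, so we might discard a useful binder.

Human P2X7 demands more CHS than rat does. Without it, the cytoplasmic domains are faint or absent despite convincing extracellular and transmembrane density. Solubilize the human receptor in 40 mM DDM with about 17 mM CHS, classify the particles in 3D, and score binding only in classes that resolve the ballast.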